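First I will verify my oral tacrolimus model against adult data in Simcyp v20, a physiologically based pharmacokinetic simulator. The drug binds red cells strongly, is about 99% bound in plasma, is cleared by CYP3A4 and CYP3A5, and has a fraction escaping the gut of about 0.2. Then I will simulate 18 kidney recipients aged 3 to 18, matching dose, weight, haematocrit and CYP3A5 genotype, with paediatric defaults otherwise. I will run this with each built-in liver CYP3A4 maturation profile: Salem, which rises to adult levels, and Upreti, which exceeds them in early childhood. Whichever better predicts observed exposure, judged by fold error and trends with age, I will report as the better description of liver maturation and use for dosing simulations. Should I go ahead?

The two profiles differ most in early childhood and converge towards adulthood. From age three onwards, the gap in liver CYP3A4 activity is roughly 1.5-fold at its widest, and smaller in total clearance for CYP3A5 expressers. That is the signal the comparison has to detect.

Red cell binding strongly affects whole-blood exposure, but matching haematocrit should remove most of that variation. Plasma binding is less constrained, since a shift from 99% to 98.7% bound raises the free fraction by 30%. This could bias predictions in transplant recipients, although it would imitate maturation only if the error tracked age.

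Sampling noise is also appreciable. With residual variability of around 40% and perhaps six young children, their mean exposure has a standard error near 16%. A full 1.5-fold gap might be visible, but the smaller gaps in older children would contribute little.

The gut presents a deeper difficulty. For a drug cleared by the liver, oral exposure is approximately proportional to the fraction escaping the gut divided by unbound hepatic intrinsic clearance, so the data constrain only that ratio. An escape fraction of 0.2 means that gut metabolism outcompetes passage into blood four to one. If children's relative gut activity were 50% above the default, the odds would become six to one and escape would fall to 0.14. Exposure would drop about 30%, almost exactly as it would with 1.5-fold higher liver activity. Intestinal maturation is uncertain and itself depends on age, so age trends cannot separate the two, and adult verification tests neither.

The plan should not go ahead as a test of liver maturation, because there is a substantial risk that the winner merely compensates for incorrect gut defaults. Confidence in that ambiguity is high, though its direction is unknown. Run both profiles across plausible intestinal maturation settings, report the results as the performance of combined gut and liver assumptions, and carry every combination that fits into the dosing simulations.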